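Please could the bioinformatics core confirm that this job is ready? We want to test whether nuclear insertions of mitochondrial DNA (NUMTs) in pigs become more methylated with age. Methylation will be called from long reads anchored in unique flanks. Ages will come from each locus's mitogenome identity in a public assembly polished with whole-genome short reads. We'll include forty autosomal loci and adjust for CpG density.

It needs one addition. Your two variables have different origins: one comes from molecules tied to the locus, and the other from a consensus of whatever reads aligned there. Such a consensus is vulnerable when a similar sequence is present in great excess, since the excess reads may supply its bases.

The excess here is real mtDNA. An old insertion could keep its correctly measured methylation while being assigned a young age, and a few such points could blur a real trend.

Correctly placed pig NUMTs are occasionally assembled at 98% identity when the true figure is nearer 90%, cutting the estimated age about fivefold. Mitochondrial reads have probably overwritten them.

Before the regression, we'll use the flanks to find all forty loci in independent pig assemblies, and compare each copy's identity to a single mitogenome. Finding the locus again won't count as confirmation unless the values nearly match, as most should. For any copy several points above its orthologues, we'll rebuild the sequence from your anchored long reads. Only loci with corroborated sequences should receive an age and enter the analysis.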